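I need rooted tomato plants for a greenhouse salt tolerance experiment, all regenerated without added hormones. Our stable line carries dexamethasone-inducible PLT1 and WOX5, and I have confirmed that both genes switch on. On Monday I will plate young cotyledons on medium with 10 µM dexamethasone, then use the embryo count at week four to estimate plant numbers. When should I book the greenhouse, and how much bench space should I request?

Switch to local induction before booking anything. Dexamethasone throughout the medium gives masses of structures that arrest at the globular stage, so your count would promise plants that never arrive. Instead, soak 10 µl calcium alginate beads in medium containing 10 µM dexamethasone and set one, as a starting guess, on each cotyledon's upper surface. Keep the plates free of inducer and hormones. Fewer embryos form, but these can become plants. Transfer them at the cotyledonary stage, expecting shoots about eleven weeks after induction. Conversion rates are unmeasured, so size your booking from a pilot's rooted plants.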